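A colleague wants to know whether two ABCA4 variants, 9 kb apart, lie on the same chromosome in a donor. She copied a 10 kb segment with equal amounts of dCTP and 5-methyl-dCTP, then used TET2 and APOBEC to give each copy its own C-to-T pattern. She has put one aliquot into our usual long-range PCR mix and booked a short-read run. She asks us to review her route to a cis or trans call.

Ordinary dNTPs are the natural first choice, because the patterns are already fixed. However, converted templates this long can give little or no full-length product that way, leaving nothing to link her variants.

She should put 5-methyl-dCTP into this PCR too. It pairs with G, so the patterns survive, and it can turn a failed reaction into an efficient one. A reasonable start is 100 µM each of 5-methyl-dCTP and dCTP, with 200 µM each of dATP, dGTP and dTTP. Her long-range polymerase must read uracil and accept the methylated nucleotide.

Support for this remedy is qualitative and narrow, so she should run a standard-dNTP tube beside it, sample both between cycles 15 and 30, and take the earliest adequate 10 kb band.

For the call itself, she needs at least 100-fold coverage per template and unconverted reads to restore the original bases, particularly if either variant resembles a conversion. She should exclude molecules that switch haplotype, then read cis or trans from a consensus of at least ten templates per haplotype.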